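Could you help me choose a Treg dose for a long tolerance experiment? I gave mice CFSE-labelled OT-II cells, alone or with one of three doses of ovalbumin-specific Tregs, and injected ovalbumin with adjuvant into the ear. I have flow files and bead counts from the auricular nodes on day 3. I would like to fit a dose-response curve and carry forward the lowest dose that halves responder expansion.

Ordinarily you would plot the node's expansion index against dose, but that index misses every cell that has emigrated. Specific Tregs seem to delay the exit of divided responders as well as slow division, so an effective dose could look useless or even stimulatory.

Postpone the fit and repeat the titration with harvests on days 3, 4 and 5, allowing at least three to five mice per dose per day, including controls. Obtain bead counts and CFSE profiles from auricular node, spleen, ear and a distant node, excluding transferred Tregs.

Favour the lowest dose that reduces dye dilution as the response develops and keeps spleen and ear counts down without raising apoptosis. Apply your halving criterion to counts across these sites and days. Do not reject a dose because its nodes are full of divided cells while the spleen and ear have few. That suggests retention, especially if control nodes are emptying.

Support for this comes from one infection model, and adjuvant may shift the timing. First run responders alone to find when they reach the spleen and decline in the node.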